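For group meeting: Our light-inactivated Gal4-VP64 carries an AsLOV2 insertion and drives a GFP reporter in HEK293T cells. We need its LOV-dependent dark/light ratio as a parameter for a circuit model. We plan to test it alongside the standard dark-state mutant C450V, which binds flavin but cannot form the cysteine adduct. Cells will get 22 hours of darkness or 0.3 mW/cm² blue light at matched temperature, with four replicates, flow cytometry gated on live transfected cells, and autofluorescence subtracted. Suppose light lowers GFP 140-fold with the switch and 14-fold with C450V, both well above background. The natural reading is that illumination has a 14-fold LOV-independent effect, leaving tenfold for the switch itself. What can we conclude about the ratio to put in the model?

Dividing 140 by 14 works if the mutant experiences all the incidental effects of light and none of the LOV response. So what could give us that 14-fold drop? Temperature is matched, and both signals are well above background, so heating and subtraction noise are poor candidates. The dose is about 24 J/cm², which should bleach GFP only modestly. Blue light can also generate toxic products in the medium, and live gating won't exclude cells that survive but express less. Some general suppression is therefore possible, though 14-fold would be a lot.

Now, what does C450V itself do in the light? It can't form the adduct, but it still holds a flavin that absorbs blue photons. At this intensity, each flavin should be excited roughly once or twice a minute for 22 hours. Without the cysteine, that flavin can be photoreduced to the neutral semiquinone. This protonates N5, just as adduct formation does, and can drive the same downstream conformational change. The bound flavin can also generate reactive oxygen that damages the protein around it.

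So the mutant may still be switching off through its LOV domain (some labs see this with C450V and others don't), and dividing by it would remove part of the very effect we want. If general suppression accounts for all 14-fold, the switch gives tenfold. If it accounts for none, the switch gives 140-fold. These two constructs can't distinguish those cases, and more replicates won't help.

We can say that the overall response is 140-fold and, assuming the effects multiply, that the LOV-dependent ratio lies roughly between 10 and 140. I wouldn't enter ten as a measured parameter. I'd run Gal4-VP64 with no LOV insertion under the same conditions and divide 140 by its dark/light ratio, carrying the range in the model until we have that number.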